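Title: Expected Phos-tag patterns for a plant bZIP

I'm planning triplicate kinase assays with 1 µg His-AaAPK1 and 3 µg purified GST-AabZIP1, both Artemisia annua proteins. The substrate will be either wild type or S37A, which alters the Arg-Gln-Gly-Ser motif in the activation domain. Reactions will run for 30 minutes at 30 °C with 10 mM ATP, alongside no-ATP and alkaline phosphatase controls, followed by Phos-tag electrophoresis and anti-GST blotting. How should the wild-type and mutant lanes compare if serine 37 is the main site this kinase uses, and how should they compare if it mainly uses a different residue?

Let's ask what differs between our lanes besides phosphate on serine 37. The substitution itself could alter mobility or folding. We can see any mobility difference by comparing each protein with its own no-ATP lane, and one serine-to-alanine change in an activation domain is unlikely to disrupt distant sites.

The no-ATP lanes also lack 10 mM nucleotide, which binds metals and can distort Phos-tag bands, so we want matched loading buffers and enough magnesium in the reaction. But wild type and mutant receive the same ATP, so this cannot plausibly produce a shift specific to one, and phosphatase reversal checks that the shift is phosphate.

Then we have a lot of kinase, very roughly one molecule per two substrate molecules. Thirty minutes could allow weak sites, including any on GST, to accumulate phosphate. That background should be shared by both proteins. It would obscure the preference only if secondary sites neared completion, in which case a shorter incubation would separate them.

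If serine 37 is the main site, we expect wild type with ATP to show a strong, slower band that is absent without ATP and collapses with phosphatase. S37A should stay mostly or entirely at its unphosphorylated position, perhaps with faint shifted bands from minor sites. If another residue is the main site, both proteins should show similar ATP-dependent, phosphatase-sensitive shifts, with a similar fraction shifted. Loss of one band while others remain strong would mean serine 37 is one of several sites.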